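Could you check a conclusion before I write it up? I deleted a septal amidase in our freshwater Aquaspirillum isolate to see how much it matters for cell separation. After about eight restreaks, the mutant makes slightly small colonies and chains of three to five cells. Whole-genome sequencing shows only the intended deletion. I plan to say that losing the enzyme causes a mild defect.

Restreaking, measuring and sequencing can underestimate severity, because an amidase mutant can lose much of its defect within about five passages without a detectable suppressor. The evidence comes from one species, so test yours. Recover your earliest stocks or rebuild several independent mutants, freezing them and scoring growth and chain lengths immediately. Passage them and the parent at least eight times, then compare early and late stocks side by side, watching the longest chains. If the defect weakens, report both states with passage numbers and take the earliest as your best estimate.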